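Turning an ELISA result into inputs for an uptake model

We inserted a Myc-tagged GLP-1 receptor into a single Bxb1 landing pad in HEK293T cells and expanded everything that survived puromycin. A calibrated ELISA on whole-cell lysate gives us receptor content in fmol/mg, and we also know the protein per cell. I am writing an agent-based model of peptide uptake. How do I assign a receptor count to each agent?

Your ELISA supplies the average, but you need separate evidence for how receptor is shared among cells. Giving all agents nearly the same count is tempting with a landing pad. Yet puromycin selects for resistance alone, and site-specific pools can, for some receptors, include undetectable cells alongside extremely bright ones. You would then assign uptake to cells that do little and underestimate it in the rest. There is no established typical spread to borrow.

First, convert the ELISA value to mean copies: M = 0.602 × receptor content (fmol/mg) × protein per cell (pg).

Next, and most importantly, look at individual cells by cytometry or microscopy. Set the cutoff using the empty landing-pad line. In images, find cells by their nuclei so that unstained ones are counted. Your lysate includes internal receptor, so the matching stain uses permeabilised cells. Since uptake starts at the surface, also stain chilled live cells through an extracellular tag. A cell with little surface signal can hold plenty inside.

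Then draw agents from the background-subtracted total intensities, rescaled to average M. For a parametric version, make a fraction f empty and give the others a mean m = M/(1 − f). If those look lognormal with coefficient of variation c, use σ² = ln(1 + c²) and μ = ln(m) − σ²/2.

While waiting for data, run f at 0, 0.25 and 0.5 and c between 0.35 and 1.5, always with the same M. Repeat with a few receptors on the negatives, because undetected receptor may still function. This only tests sensitivity, and if your conclusions move, you cannot skip the measurement.

Finally, verify the agents' mean, negative share and bright tail against your data. If possible, compare labelled peptide uptake in receptor-positive and receptor-negative cells in the same well.

Should you see one compact positive peak, go ahead with a narrow distribution. If you need a more even culture, try collecting the brightest 10%, then repeat both the ELISA and the staining.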